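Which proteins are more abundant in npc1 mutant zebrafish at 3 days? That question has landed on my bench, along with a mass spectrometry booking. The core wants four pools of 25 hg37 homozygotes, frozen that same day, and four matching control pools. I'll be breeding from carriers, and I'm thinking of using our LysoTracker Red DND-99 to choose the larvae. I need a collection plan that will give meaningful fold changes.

Three-day-old mutants barely outshine their siblings when they first leave the dye, but 2 hours later their olfactory placodes are still strongly stained and the siblings' are not. My fold changes depend on using that later difference. Picking at once would let siblings into the mutant tubes and shrink real protein differences, and I can't unmix a lysate. Picking after the washout gives nearly all mutants.

So the morning starts with two rinses in egg water and an hour in 1:1000 LysoTracker in the dark. Three more rinses follow, and then the full 2 hours in clean egg water. I'll score under the fluorescence stereomicroscope, using 0.16 mg/ml tricaine and 3% methylcellulose.

The dim leftovers won't count as confirmed non-mutants, since I don't know how many mutants the sort misses. I'll take controls from an age-matched cross of wild-type relatives and give them identical handling.

I'll add dye at nine, begin selecting shortly after noon, and fill the four mutant tubes only with larvae whose placodes have stayed red.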